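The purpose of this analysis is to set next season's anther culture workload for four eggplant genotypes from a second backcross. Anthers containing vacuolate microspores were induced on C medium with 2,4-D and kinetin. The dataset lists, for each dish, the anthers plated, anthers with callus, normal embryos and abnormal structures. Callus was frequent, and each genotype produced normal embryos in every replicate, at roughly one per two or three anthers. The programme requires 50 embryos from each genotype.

We will first divide 50 by each genotype's normal embryos per plated anther to obtain its workload, which should be about 100 to 150 anthers. Callus and abnormal or albino structures will not count towards yield. We will report variation among replicates to show how much margin is needed.

A genotype giving only callus would require a trial of another induction medium before any scaling, since more anthers would be unlikely to supply embryos. All four of ours produce embryos consistently, so production will continue on C medium without a medium comparison.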